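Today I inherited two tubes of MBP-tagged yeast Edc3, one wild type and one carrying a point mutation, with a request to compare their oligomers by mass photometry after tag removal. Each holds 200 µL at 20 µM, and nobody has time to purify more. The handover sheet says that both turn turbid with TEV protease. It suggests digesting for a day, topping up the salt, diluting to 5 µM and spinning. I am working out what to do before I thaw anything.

Above all, I need to get arginine into these samples early. Edc3 droplets dissolve in it, but need more after a day than after an hour. They resist salt and glycerol and form below 1 µM, so following the sheet could put most of my protein in the pellet.

I will keep the bulk tagged and cleave a little of each at my working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Before the droplets are an hour old, I will add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, equalizing protein across tubes. High salt and glycerol get their own tubes, since the mutant might behave differently.

These doses are unvalidated, so I need my own recovery figures. I will check by microscope, spin, and run a gel. My soluble fraction is the Edc3 supernatant band divided by the band from the same volume of unspun sample. I want the lowest dose that brings both proteins close to one.

If TEV still cuts at that dose, I will have arginine present from the start and through any chromatography and clarification. Taking it out could bring the droplets back.

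My fallback is to cleave without it, pellet promptly, rinse briefly, resuspend straight away in arginine and clarify. I would first prove that a small pellet redissolves, allow for a concentrated stock needing more, and discard nothing until I had found the protein.

I must book the instrument for the same day, dilute right before each recording, and give the blank and calibrants the same residual arginine. I will use two residual levels in case arginine itself separates subunits. Clear tubes will not prove native folding, so I will also check mass, aggregates and, if possible, binding against protein that never condensed.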